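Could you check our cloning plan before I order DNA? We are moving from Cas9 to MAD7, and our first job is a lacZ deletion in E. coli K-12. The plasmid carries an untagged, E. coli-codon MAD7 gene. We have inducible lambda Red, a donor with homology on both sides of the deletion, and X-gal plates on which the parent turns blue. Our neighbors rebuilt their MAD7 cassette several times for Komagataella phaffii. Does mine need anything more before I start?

You can use the cassette as it is. Rebuilding matters in K. phaffii because MAD7 has to enter a nucleus, and the SV40 localization signal carried over from Cas9 plasmids can serve it poorly. There, it pays to compare SV40 with the yeast's Set7 signal across several coding sequences. Your host is E. coli, which has no nucleus, so there is no import step to improve.

Proceed with ordinary recombineering.

1. Choose two spacers beside motifs beginning with three thymines, at sites that the deletion removes. Use each separately, since an individual guide can fail.
2. Induce lambda Red, prepare electrocompetent cells, and introduce the guide plasmid with the donor.
3. Include a nontargeting guide and a targeting guide without donor. Cutting kills most unrepaired cells, so the latter should give far fewer colonies.
4. Plate on selective medium with X-gal and IPTG, and restreak white colonies.
5. Confirm the deletion by PCR with primers outside the donor's homology, sequence the junction, and cure the editing plasmids.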